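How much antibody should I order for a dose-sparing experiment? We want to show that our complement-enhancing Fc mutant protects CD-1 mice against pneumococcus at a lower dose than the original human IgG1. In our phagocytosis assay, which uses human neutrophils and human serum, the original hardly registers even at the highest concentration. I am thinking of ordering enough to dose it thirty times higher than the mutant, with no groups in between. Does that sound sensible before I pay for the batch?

Hold the order until you have curves in CD-1 serum. Human complement can make a wild-type antibody look far weaker than it will be in a mouse. The dose gap could be only a few fold, and a single thirtyfold dose would tell you almost nothing about it.

1. Confirm that both antibodies bind equally, then prepare twofold dilutions from about 8 µg/mL.
2. Set up one series in 2.5% CD-1 serum and another in 2.5% pooled human serum depleted of IgG and IgM. Keep your human neutrophils. Mouse complement has a reputation for weakness, but increase it only if a positive control barely clears background.
3. Give each serum no-antibody and irrelevant IgG1 wells. Also test both antibodies in each serum after heating it at 56°C for 30 minutes, which should eliminate complement-dependent uptake.
4. Opsonize fluorescent bacteria, ideally your challenge strain, for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Verify internalization by confocal microscopy.
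5. Plot raw mean neutrophil fluorescence, since normalizing to the original would conceal its change between sera. Within each serum, divide the original's concentration by the mutant's at matched uptake. If the original never gets there, report a lower bound.
6. Let the mouse curves guide the animal work. Use the human curves for clinical promise, and confirm them in 5% normal human serum, which contains natural antibodies.

Order enough for an initial experiment with the original at the mutant's dose and about three times higher, plus an irrelevant IgG1 group. Measure bacteremia and survival, because 24-hour lung counts may miss the difference. Analyze the sexes separately, as males may be less well protected.

The mutant will probably still win at equal doses. This advice has a narrow evidence base, and mouse serum is not a validated dose predictor, so let those first animals decide the larger order.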